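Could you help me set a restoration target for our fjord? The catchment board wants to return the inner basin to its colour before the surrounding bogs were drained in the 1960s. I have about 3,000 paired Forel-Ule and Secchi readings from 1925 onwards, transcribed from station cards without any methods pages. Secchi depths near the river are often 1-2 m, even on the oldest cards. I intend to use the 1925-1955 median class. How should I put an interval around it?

First establish whether those crews could record brown water. They may have carried the Forel set (1-11) without the Ule set (12-21). Your target could then be greener than the basin ever was, and no confidence interval would reveal it.

1. Convert any separately numbered Ule readings, then blank values outside 1-21. Leave outliers in for now.
2. For Secchi depths up to about 2 m, tabulate each year's maximum class, blanks, 11s and readings above 11.
3. Compare that last count with n × p, the year's number of turbid samples times the proportion exceeding 11 in comparable full-scale samples. Nearly none where many are due means probable capping, even if the cards are silent.
4. Drainage can cause real browning, so compare periods at the same station, season and Secchi depth. A ceiling that vanishes everywhere simultaneously while transparency holds steady points to the kit.
5. Discard capped periods in full, keeping the record from when Ule classes become regular.

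If enough pre-drainage years survive, bootstrap their median by resampling years. Otherwise, tell the board the cards cannot support a colour target, and offer one based on Secchi depth.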